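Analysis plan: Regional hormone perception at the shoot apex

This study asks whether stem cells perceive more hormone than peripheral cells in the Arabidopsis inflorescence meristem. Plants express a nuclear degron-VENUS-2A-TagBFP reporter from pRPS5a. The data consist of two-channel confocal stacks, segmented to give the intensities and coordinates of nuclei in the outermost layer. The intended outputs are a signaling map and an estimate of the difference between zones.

The natural first analysis would compare VENUS/TagBFP between zones and treat a lower central value as greater perception. That uses the wrong null expectation, because this expression system produces a central decline without any degron. We will therefore measure the expected decline in a matched nondegradable line, grown and imaged with the sensor. It must be expressed in the meristem and remain unchanged by a hormone treatment that lowers the sensor ratio.

The primary outcome will be the mean per-plant center/periphery ratio in the sensor divided by that in the control, both uncorrected. We will bootstrap plants within each line and infer higher central signaling only if the entire 95% interval is below one.

For mapping, control meristems will be aligned, divided by their peripheral medians and averaged by position. Sensor ratios will be divided by this baseline. Because that adjustment is unvalidated and assumes a common multiplicative bias, raw, baseline and adjusted maps will appear together. Should the control fail, any central decline will be reported without attributing it to hormone.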